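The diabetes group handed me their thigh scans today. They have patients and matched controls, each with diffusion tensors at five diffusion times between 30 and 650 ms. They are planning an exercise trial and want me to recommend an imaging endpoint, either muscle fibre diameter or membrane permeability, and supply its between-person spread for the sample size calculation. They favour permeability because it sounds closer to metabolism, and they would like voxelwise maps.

Before calculating any spread, I need to know what produces it. In the random permeable barrier model, time scale τ and membrane density ζ trade off, making free voxel fits noisy. I could pin free diffusivity D0 to axial diffusivity (AD), but that is probably too high. An excess of a few tenths of a µm²/ms can remove tens of micrometres from diameter while raising permeability, and the trial would be planned around those errors.

So my first job is calibration. I'll average radial diffusivity over a large muscle region at each time and fit all three parameters for each participant. Next I'll divide fitted D0 by mean AD above 50 ms. For controls I expect about 0.9, with D0 near 1.6 µm²/ms. That expectation is unconfirmed by histology, so I'll calibrate the patients too rather than assume it holds in disease.

Then I'll fix everyone's D0 at their cohort's ratio times their own mean AD. I'll bracket τ using the regional fits, probably at 350–750 ms for controls. Bracketing alone would leave most of the diameter bias.

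For each voxel, I'll take the median of the best matches from 100 random dictionaries, each containing 1,000 curves with ζ between 0.1 and 3 and independent noise at our level. Diameter is 2√(D0·τ)/ζ.

Afterwards I'll move D0 by 10% each way and refit. If τ crowds its floor, I'll suspect a high D0, and if it crowds its ceiling, a low one. I'll also overlay histograms from random parameter draws, which look physiological without any data, and cross-check against the free regional diameters.

The endpoint choice is already clear. Permeability is √(D0/(4τ)), so the control settings above trap it within 23–34 µm/s. Its spread would look attractively small, and a group difference could simply reflect AD. I'll recommend diameter and provide its spread under all three D0 settings.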